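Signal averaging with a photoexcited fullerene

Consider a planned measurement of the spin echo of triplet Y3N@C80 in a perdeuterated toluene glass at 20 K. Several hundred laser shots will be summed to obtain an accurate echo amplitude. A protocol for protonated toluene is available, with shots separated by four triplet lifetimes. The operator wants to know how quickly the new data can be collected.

The pace must come from the lifetime in the glass being measured. Although Y3N@C80 contains no hydrogen, its triplet appears to survive about a third longer in deuterated toluene. The borrowed protocol would then leave about 5% of triplets alive at each shot, instead of 2%, biasing the amplitude.

Scan the flash-to-echo delay over about five expected lifetimes and fit the slow component to obtain τ. Repeat, halving the shot rate each time, until τ and the amplitude per shot are constant. Acquire at f ≤ 1/(5τ), which holds carry-over below 1%.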